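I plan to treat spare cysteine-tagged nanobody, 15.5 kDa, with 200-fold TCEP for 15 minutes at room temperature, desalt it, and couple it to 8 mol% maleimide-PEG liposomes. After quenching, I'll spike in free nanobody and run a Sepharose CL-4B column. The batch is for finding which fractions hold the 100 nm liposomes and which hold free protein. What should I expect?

That is a strong treatment, and strong treatments can reach beyond their target. Detergent meant to release nuclei from frozen shrimp digestive gland can wreck them, probably because thawing has already exposed them. Your TCEP may likewise open the nanobody's buried disulfide, giving a roughly 25 kDa conjugate consistent with three lipids. When single anchoring matters, 5 minutes of reduction and 4 mol% maleimide are the better start.

To mislead you, though, the anchor count would have to affect your readout. A nanobody held by one lipid or three travels with the same enormous particle, and you are only mapping fractions.

Go ahead as written. Expect liposomes and their attached protein in the void volume, with free nanobody in a later peak.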